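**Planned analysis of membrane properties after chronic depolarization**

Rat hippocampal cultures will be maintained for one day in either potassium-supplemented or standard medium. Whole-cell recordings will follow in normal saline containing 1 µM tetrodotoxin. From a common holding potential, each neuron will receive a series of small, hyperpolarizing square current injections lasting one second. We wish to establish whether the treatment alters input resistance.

Square steps can conceal a treatment effect when the outcome is spike threshold, probably because their fast onset outpaces sodium channel inactivation. That circumstance calls for ramps as well. These recordings measure passive responses with spiking blocked, so the concern does not apply and standard steps suffice. For each neuron, we will plot steady-state voltage change against injected current and take the slope of the linear range as input resistance. We will report the group difference with its confidence interval, accounting for neurons that share a culture preparation.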